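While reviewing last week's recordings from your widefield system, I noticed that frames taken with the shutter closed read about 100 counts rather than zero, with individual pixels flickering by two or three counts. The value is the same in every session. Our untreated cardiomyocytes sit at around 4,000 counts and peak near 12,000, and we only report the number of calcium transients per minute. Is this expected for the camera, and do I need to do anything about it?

Yes, that's expected, and you don't need to change anything. The camera deliberately adds an offset of about 100 counts so that noise isn't clipped at zero. The flicker of two or three counts is ordinary read noise, and seeing the same value every session shows that the offset is stable.

Your transients rise about 8,000 counts above baseline, so neither affects the number you count per minute, and last week's recordings are fine as they are. If you later report amplitudes as ΔF/F0, subtract the background from a cell-free region first, which removes the offset too.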